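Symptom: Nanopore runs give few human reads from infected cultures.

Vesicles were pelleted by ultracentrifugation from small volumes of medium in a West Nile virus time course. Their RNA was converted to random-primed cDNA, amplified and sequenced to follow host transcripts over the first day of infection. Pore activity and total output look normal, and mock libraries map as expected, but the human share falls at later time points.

Likely cause: Virions pelleted alongside vesicles. Software filtering cannot recover the capacity they consumed.

Remedy: Supplement clarified medium, mocks included, with 1 U/mL RNase A before a one-hour incubation at 56°C. Virions rupture and their RNA is digested, whereas the sturdier vesicles shelter theirs. Heat by itself leaves residual viral RNA even when plaques disappear. Clear denatured protein at 3,000 × g for 15 minutes at 4°C, then precipitate vesicles from the supernatant.

Verification: Clearance is unproven at high titres. Confirm it by viral RT-PCR and plaque assay, and check vesicle integrity.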